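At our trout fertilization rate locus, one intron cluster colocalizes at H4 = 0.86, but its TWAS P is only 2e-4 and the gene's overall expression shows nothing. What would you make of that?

My best bet is a real splicing effect, which can change isoform proportions while leaving total expression flat. The TWAS P probably misses transcriptome-wide significance, but it fits a moderate GWAS signal or an imperfect prediction model. Both tests use the same data, so I'd call this a good candidate awaiting validation.

I'd check it in this order:

1. Plot junction usage and read coverage by genotype. This is the quickest test: a real effect should have well supported junctions, usually with heterozygotes intermediate.
2. Exclude mapping artefacts. Variants near junctions can bias alignment, and trout retain many similar duplicates from the salmonid genome duplication. See whether the effect survives with uniquely mapped, WASP-filtered reads.
3. Compare the TWAS P with the lead GWAS P. If they are similar, GWAS power is the limit. If the GWAS is much stronger, check the model's cross-validated R² and test the top sQTL alone. Plot fertilization rate by genotype too. If it drops only in one homozygote class, additive coding dilutes the signal, so rerun the summary TWAS and coloc with recessive GWAS statistics. The dosage weights can still tag the same haplotype, but treat that P as approximate and require colocalization.
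4. Run coloc's sensitivity analysis, since 0.86 at the default p12 of 1e-5 would fall to about 0.4 at 1e-6. Use coloc.susie if there appear to be multiple signals.

If it holds, see whether the event alters the reading frame or a protein domain, then confirm it by RT-PCR in gonad from about six to ten fish per genotype, using paralogue-specific primers. If it fails, return to the GWAS credible set and look at coding variants and neighbouring genes.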